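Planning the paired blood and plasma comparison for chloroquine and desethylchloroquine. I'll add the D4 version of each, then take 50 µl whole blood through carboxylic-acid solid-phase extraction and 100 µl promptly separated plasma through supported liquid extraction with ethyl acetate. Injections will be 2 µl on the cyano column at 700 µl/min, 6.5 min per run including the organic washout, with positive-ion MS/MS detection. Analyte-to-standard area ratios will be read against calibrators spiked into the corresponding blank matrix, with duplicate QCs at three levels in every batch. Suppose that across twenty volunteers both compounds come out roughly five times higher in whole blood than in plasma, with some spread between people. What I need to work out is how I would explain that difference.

Because the two matrices go through different extractions, I first ask whether the procedures could manufacture a fivefold gap. The carboxylic-acid sorbent may hold back some of these bases, while the liquid-extraction support and ethyl acetate may recover them incompletely. Tube and vial surfaces, particularly glass, can adsorb them too. However, each D4 standard shares those losses once mixed in, and each matrix has its own calibrators, which also account for the different sample volumes. Incomplete release from blood cells would lower the blood result, so it cannot explain an excess.

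Both extractions could also pass phospholipids or other material that alters ionisation. To explain this result, that would have to change the analyte signal about fivefold relative to its own D4 standard, for both compounds, in volunteers' samples but not in calibrators. Deuterium can shift retention slightly, so compensation may be imperfect, but with cleaned extracts, 2 µl injections and an organic washout, I would expect residual errors of roughly several percent. That is far too small.

Then I consider the collection tube and centrifuge. Clotting, cell damage or platelets left in the plasma can add cell-associated chloroquine to it. Prompt separation limits leakage, although residual platelets depend on the spin. This could contribute to the spread between people, but it would raise plasma concentrations and shrink the ratio.

I would explain the difference as real accumulation in blood cells. Both compounds are weak bases that cross membranes uncharged and become protonated and trapped in acidic compartments, especially in white cells and platelets, with further uptake and binding in red cells. At a haematocrit of 45%, a fivefold ratio implies an average cellular concentration roughly ten times that of plasma. Differences in cell counts, haematocrit and time since dosing would account for the spread, and blood and plasma concentrations should not be used interchangeably.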